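A worm geneticist would naturally assume that a promoter published as specific to the excretory cell acts only there. But the pgp-12 promoter is also active in other embryonic tissues. If a gene driven by it corrects a defect seen at hatching, the excretory cell may get credit for work done elsewhere. A claim of specificity extends only to the cells and stages that someone has inspected.

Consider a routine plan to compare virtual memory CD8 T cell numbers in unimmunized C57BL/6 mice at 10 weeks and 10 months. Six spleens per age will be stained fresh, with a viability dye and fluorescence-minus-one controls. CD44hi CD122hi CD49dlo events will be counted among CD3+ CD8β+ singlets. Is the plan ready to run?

Here a gate, like the promoter, is being trusted across life stages, and its controls establish only that the staining is real. The counterparts of the other embryonic tissues are Ly49+ regulatory CD8 cells, which meet all three criteria. They peak at around 10–12 months, so their contribution does not cancel between groups, and their expansion can be recorded as extra virtual memory cells.

The panel therefore needs another channel, for anti-Ly49C/F/I/H (14B11). Because laboratories have reached differing results, first check how much of the gate it stains at each age in the local colony. In a fixed aliquot, Helios should be concentrated in the Ly49+ fraction; Foxp3 will not identify these cells. Then split the gate in every mouse, and report Ly49− virtual memory cells and Ly49+ cells separately, per spleen.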